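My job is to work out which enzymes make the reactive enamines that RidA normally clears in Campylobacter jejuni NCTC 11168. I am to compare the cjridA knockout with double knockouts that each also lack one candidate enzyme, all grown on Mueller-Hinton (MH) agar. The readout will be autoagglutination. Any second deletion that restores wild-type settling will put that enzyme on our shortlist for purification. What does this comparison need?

I can only recognize rescue if the single knockout looks defective in the same run. Its partial flagellar defect reproducibly reduces settling at 24 hours in MH broth with 0.002% Tween-20, placing it between wild type and an aflagellate strain. There is anecdotal evidence that the gap is invisible in PBS or plain MH, and fades by 48 hours even with detergent. Under those conditions, every double knockout might look rescued.

So I will use MH with 0.002% Tween-20 and proceed as follows.

1. I will include wild type, the cjridA knockout, each candidate's single and double knockouts, and an aflagellate pseC mutant.
2. I will suspend each to OD600 1.0 in 5 mL in a glass tube and remove the top 1 mL for the starting reading.
3. I will leave the rest undisturbed in air at room temperature and read the top 1 mL at about 24 hours.
4. I will calculate autoagglutination as 100 × (starting OD − final OD) / starting OD.

Wild type should settle and pseC should stay suspended, but that alone won't prove that I can see a partial defect. I also can't assume that the recipe suits the new mutants. I will pilot them with the controls in PBS, plain MH and detergent broth, reading separate tubes at 2, 6, 24 and 48 hours. Any new defect seen only with Tween-20 will need complementation.

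Why would detergent make the difference? The cause is unknown. It might weaken adhesion enough to expose different agglutination rates. Alternatively, both strains might simply finish settling in plain media before they are read, in which case an earlier reading could work.

I will shortlist an enzyme only when its double knockout shifts toward wild type in runs where the cjridA knockout clearly lags.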